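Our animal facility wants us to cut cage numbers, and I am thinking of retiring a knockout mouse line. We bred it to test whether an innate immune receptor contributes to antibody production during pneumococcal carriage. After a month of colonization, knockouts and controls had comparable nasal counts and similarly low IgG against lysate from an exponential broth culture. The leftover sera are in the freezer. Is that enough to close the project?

Keep the line until you have retested those sera. Pneumococci colonize as biofilms, so broth lysate can miss much of the resulting antibody and conceal a genotype effect.

Confirm with crystal violet that your coating strain forms good biofilms, as poor formers add little. Lyse washed 24-hour biofilms and mid-log cells identically, coat each at 2 µg/mL, and test all sera, including naive controls, on both at unsaturated dilutions.

Evidence for this effect is limited, so let that comparison decide. Retiring the line is easier to justify if neither coating separates the genotypes.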